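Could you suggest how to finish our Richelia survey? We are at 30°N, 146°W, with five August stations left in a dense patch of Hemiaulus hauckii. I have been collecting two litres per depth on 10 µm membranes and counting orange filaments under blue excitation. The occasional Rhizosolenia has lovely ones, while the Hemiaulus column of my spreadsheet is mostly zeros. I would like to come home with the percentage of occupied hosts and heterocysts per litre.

Treat those zeros as unresolved. Richelia in H. hauckii here can fluoresce red and be hidden by the filter, while remaining orange in Rhizosolenia. You could be missing nearly all of it.

Add a gentle net tow at every remaining station. Mount live chains on glass, count their cells, and press the coverslip until the contents spread. With red emission visible, identify trichomes by their terminal heterocysts, setting unreadable cells aside. Prevalence is positive cells divided by scored cells. Multiply that by heterocysts per positive cell and your bottle-derived hosts per litre.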